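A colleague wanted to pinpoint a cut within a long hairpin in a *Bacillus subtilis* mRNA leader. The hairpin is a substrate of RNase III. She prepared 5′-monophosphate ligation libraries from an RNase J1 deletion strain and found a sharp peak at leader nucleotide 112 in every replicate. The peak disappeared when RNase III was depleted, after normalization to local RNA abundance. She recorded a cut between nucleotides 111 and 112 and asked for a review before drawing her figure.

Her assignment is sound. Peaks in this strain need repositioning when the initial cut leaves a 5′-hydroxyl, as cleavage by EndoA or the glmS ribozyme does. That end cannot accept an adapter, and it enters the library only after an unidentified activity has removed two nucleotides and left a monophosphate. The peak then sits 2 nt beyond the real start of the fragment.

Her hairpin, however, is cut by RNase III, which produces a 5′-monophosphate directly. The downstream fragment is ligatable as soon as it forms, and the absence of RNase J1 helps preserve it. The usual reading applies, and the peak marks the first nucleotide after the cut. Its reproducibility and its loss on depletion support the attribution, while her normalization shows that the loss is not simply a drop in transcript level.

She should draw the arrow between nucleotides 111 and 112 and label it as an RNase III site. No coordinate adjustment or additional library is needed for this figure.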